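Under a modest blue lamp left on overnight, a bacterial gene regulator carrying the "blind" C450A light-sensing domain can switch off. The mutation removes the normal photochemistry, but light probably produces a similar shape another way. Removing a residue known to be essential for one step need not eliminate the final response.

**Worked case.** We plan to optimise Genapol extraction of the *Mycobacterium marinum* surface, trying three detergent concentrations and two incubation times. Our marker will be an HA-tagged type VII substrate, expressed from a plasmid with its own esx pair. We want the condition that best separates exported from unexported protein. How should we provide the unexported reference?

The obvious candidate, a secretion motif mutant, also depends on one missing residue, and may likewise keep the behaviour being measured. Here the motif tyrosine stands for the sensor's cysteine, and extractability for switching. A persistent band would make even gentle conditions seem to extract internal protein, and good protocols would be rejected.

Motif mutation can indeed prevent release into the medium without diminishing the Genapol signal, although the evidence is limited and the reason unknown. Start instead by deleting both esx genes, leaving the substrate and its expression signals unchanged. Under standard extraction conditions, verify that HA is present in cells and missing from both medium and extract. It need not accumulate inside. Then run the optimisation against this strain.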